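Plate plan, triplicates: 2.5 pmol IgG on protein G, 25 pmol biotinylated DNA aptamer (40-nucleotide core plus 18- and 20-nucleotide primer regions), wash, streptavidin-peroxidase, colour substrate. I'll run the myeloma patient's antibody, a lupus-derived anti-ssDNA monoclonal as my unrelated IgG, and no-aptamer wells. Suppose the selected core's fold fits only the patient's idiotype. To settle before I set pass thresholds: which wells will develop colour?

The anti-ssDNA monoclonal is not an inert control, because the aptamer is itself single-stranded DNA. However specific the core's fold, the 38 primer nucleotides and any loops probably offer unpaired stretches that this antibody can bind. With aptamer in tenfold excess, retained biotin should be readily detectable.

Expect colour in the patient wells and very likely in the lupus wells, with intensity depending on that antibody's affinity and base preference. No-aptamer wells should stay blank. Lupus-well colour would not indicate poor idiotype specificity, so I won't set thresholds from it. Use an isotype-matched IgG that does not bind DNA as the negative, and add scrambled-aptamer wells for each antibody.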